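It seems economical, when hunting nucleotide-binding proteins in bacterial extracts, to save the specificity test for strong signals. But selective binders can sit below the cutoff, probably obscured by other proteins catching the probe. Giving every extract the test can recover what a shortlist would exclude for good.

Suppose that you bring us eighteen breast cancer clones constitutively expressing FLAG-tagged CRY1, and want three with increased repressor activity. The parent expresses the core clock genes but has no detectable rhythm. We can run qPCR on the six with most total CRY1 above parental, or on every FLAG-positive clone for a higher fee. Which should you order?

The cheaper service makes a strong signal the price of further testing, which excludes any genuine case with a weak one. Your low-protein clones stand where the overlooked binders did, and you could lose your best repressors.

The evidence is slim, but working clones can hold less total CRY1 than the parent, even with tenfold more mRNA. CRY1 probably suppresses its own production and its protective partners, and this needs no rhythm.

Order the second service, and never make increased protein an entry requirement. Include faint full-length FLAG bands, and supply parental and empty-vector cells grown in the same format. We will rank clones by reproducible reduction of DBP mRNA, a direct target.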